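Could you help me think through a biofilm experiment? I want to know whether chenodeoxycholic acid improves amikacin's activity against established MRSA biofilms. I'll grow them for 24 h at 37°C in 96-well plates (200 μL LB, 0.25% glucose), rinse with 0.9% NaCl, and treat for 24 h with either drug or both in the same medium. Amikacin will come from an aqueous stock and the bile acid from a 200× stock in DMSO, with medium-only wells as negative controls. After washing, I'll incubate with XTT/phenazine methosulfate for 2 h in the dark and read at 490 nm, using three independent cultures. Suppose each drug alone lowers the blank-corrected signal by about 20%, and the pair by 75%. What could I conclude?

The useful comparison is with what the drugs would do independently. If each leaves 80% of the signal, together they should leave about 64%, a 36% reduction. You would be seeing only 25% remaining, which is well beyond that expectation.

Your medium-only controls lack DMSO, so it is fair to ask whether the solvent contributes. A 200× stock gives 0.5%, however, well below the several percent or more usually needed to inhibit S. aureus appreciably. The bile-acid-only wells also contain that amount, and solvent and bile acid together lower the signal by just 20%. To explain the combination, 0.5% DMSO would have to strongly potentiate amikacin, which is unlikely. Matching it across all wells is easy and tidy, but I wouldn't expect it to change the result.

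The other consideration is that XTT measures the metabolic activity of whatever remains attached after washing. A bile acid is a detergent, so the loss could include detachment or metabolic suppression as well as killing. Its effect alone is small here, so this leaves the combination's advantage intact and only limits how you describe it.

You could conclude that chenodeoxycholic acid improves amikacin's activity against established biofilms of this MRSA strain at the tested concentrations, reducing metabolic signal by 75% against about 36% expected under Bliss independence. That is consistent with synergy. A concentration checkerboard would show how broadly the interaction holds, and viable counts from the biofilm and supernatant would be needed if you want to claim increased killing.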